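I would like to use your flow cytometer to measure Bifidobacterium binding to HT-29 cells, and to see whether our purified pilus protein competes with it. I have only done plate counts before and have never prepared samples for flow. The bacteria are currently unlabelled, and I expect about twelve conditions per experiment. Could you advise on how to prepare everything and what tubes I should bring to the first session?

Label washed bacteria with 10 µM CFDA-SE in PBS for 30 minutes at 37°C, then wash three times. Detach the HT-29 cells with EDTA, since trypsin can remove receptors.

Preincubate 200,000 cells per tube with protein for 30 minutes, then add bacteria for an hour at 4°C. Wash twice at 200 g, resuspend in 300 µl and filter through 40 µm mesh. Bring them on ice, in the dark.

For the first session, skip the twelve conditions. Bring cells alone, unlabelled and labelled bacteria alone, and cells with 10, 50 and 100 labelled bacteria each. Add pilus protein and BSA tubes at 50, plus partly heat-killed cells for setting up a viability dye. We'll record 10,000 live single cells per tube and choose a ratio below saturation.

If the protein doesn't compete, check unfiltered samples by microscopy. New clumps could mean it self-associates and bridges bacteria to cells, so try another blocker sharing its ligand.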